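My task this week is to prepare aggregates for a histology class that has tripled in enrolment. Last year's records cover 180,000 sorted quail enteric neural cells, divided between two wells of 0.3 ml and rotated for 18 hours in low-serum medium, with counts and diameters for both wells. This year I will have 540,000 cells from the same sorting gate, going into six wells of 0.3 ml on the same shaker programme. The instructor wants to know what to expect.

Does tripling the cells change the size? It could if they were crowded into the original volume, since these cultures tend to make smaller and disproportionately more aggregates as they approach a million cells/ml. But 180,000 in 0.6 ml and 540,000 in 1.8 ml both come to 0.3 million cells/ml. Each well simply repeats last year's conditions, so straight proportion applies. I will tell the instructor to expect about three times as many aggregates of the familiar size, and we can reuse the old microscope settings.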